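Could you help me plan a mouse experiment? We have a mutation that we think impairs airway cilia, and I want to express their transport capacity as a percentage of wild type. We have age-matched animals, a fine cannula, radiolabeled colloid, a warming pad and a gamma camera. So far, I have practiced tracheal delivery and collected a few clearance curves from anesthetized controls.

The usual comparison of anesthetized animals can disguise complete ciliary paralysis as a deficit of only about a fifth, because expiration also propels tracer. Background subtraction fails because airflow matters chiefly when cilia stop.

Instead, euthanize each mouse, instill tracer without delay, and image immediately, keeping the body flat at 37°C. Fit approximately the first five minutes of clearance and calculate 100 × mutant slope/wild-type slope.

This may not hold everywhere, as reports conflict. Test it first: wild types should approach your practice curves, while a known immotile line should barely clear.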